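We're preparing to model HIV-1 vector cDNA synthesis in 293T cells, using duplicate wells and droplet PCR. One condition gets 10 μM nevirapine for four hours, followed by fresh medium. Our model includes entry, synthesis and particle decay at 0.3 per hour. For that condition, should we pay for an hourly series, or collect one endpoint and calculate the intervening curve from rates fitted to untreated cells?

The cheaper route borrows rates from an undisturbed system and applies them to one just released from inhibition. This treats the inhibitor as a switch with no aftereffects. In cells, an exposure can go on mattering after it ends, and an endpoint cannot show the path taken to reach it.

Your calculation would restore full speed to every surviving particle at the medium change. The decay term looks cautious, since it leaves only about 30% of them after four hours, but even that allowance overestimates recovery. You would draw cDNA appearing too soon, and might then inflate the decay rate to match a low endpoint. Retained drug, off-target effects and cellular responses are all untested explanations for the gap.

Pay for the series. Following this dose and duration, synthesis stays suppressed, so anticipate little or no rise for the first few hours. Measure early and late products at washout, every hour afterward and once much later. Include untreated and continuously treated wells with the same medium changes, and put everything on one untreated scale.

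When you fit, examine the residuals after washout separately, so that good agreement elsewhere doesn't mask an overshoot. If the model runs high there, try a recovery lag or a fraction that never restarts. Then test that version on a schedule withheld from fitting, such as a two-hour pulse, before trusting its timing.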